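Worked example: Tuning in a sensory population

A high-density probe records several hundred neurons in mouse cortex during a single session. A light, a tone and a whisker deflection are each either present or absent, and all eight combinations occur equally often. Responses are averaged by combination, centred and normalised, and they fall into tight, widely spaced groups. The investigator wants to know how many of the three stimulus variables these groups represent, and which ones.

Maximising adjusted mutual information (AMI) tends to undercount variables when correlated candidates and session differences merge clusters. Here the balanced design makes the candidates uncorrelated, and one session supplies all the distinct groups, so the ordinary procedure is appropriate.

Mirror the responses and run spherical k-means across cluster counts, deciding beforehand how to handle two-cluster solutions. For each variable subset, assign responses to the nearest signed variable and compute AMI against the clusters. Take the highest-scoring subset, confirm its stability by jackknifing, and report its members and size as the answer.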